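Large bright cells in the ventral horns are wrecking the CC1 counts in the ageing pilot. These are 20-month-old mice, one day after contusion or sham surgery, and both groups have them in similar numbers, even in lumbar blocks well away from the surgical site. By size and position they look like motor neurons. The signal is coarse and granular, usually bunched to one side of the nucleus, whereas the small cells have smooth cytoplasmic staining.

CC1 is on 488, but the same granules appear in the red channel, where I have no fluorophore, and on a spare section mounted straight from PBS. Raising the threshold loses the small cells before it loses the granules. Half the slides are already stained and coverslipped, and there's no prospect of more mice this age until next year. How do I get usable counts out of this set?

This is almost certainly lipofuscin, and you can probably rescue the counts with little restaining.

1. Image the stained slides in green and your empty red channel at fixed settings. Mask granules bright in both, or subtract red from green using a scaling factor from the unstained section.
2. Count small DAPI nuclei surrounded by smooth CC1 signal. Exclude granules rather than every cell containing them, since old glia accumulate lipofuscin too. Check several fields by hand, blinded.
3. If that fails, soak off a spare coverslip in PBS and try TrueBlack, or 0.1% Sudan Black B in 70% ethanol for 10 minutes. Rinse, remount in aqueous medium and confirm CC1 survives. Sudan Black adds far-red background.

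Process the remaining slides the same way so the counts stay comparable, but add Sox10 in far-red. Neurons near a day-old contusion may gain CC1 signal that masking won't remove, so require Sox10 in that grey matter, or count only white matter there.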